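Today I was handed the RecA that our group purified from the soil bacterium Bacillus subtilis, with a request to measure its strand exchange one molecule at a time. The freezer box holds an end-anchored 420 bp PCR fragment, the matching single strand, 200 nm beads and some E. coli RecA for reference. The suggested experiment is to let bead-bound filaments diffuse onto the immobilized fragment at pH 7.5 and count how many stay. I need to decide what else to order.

My first concern is the reference. Even E. coli RecA scarcely exchanges short blunt targets in this force-free arrangement at pH 7.5, so an empty slide would tell me nothing about our protein.

I therefore need nested primers for a 344-nucleotide outgoing strand. Centered on the anchored strand, it will leave 38 bases at each end available to pair with the invader. I also need 5′-phosphorylated primers and lambda exonuclease to remove the unwanted PCR strands. I will gel-purify before and after annealing, since naked anchors could give false tethers.

I will run the reference first, using 2 µM RecA and 2 mM ATP with regeneration. Of encounters exceeding 200 ms, roughly one in seven should withstand washing, and I will call them products only if their motion matches full duplex.

I cannot assume that yield for another species. Our protein needs its own pilot, with protein-free, ADP and heterologous controls. Because it might merely anneal the invader to the tails, I will also check that it releases beads attached to the outgoing strand.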